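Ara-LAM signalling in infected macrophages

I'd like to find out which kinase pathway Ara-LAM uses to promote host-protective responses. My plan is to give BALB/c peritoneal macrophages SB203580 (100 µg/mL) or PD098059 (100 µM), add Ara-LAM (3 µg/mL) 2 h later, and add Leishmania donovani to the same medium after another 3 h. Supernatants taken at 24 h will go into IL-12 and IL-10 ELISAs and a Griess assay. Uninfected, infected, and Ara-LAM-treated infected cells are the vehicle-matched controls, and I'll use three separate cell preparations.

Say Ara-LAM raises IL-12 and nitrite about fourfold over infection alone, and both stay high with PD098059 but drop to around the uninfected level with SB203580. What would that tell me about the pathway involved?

My first thought is that SB203580 blocks p38 and PD098059 blocks MEK upstream of ERK, so this pattern looks like p38 dependence. But that inference comes from mammalian kinases and uninfected cells given low micromolar inhibitor. It relies on the drug being selective, the cells staying healthy, and nothing else in the well responding. Does this culture meet those conditions?

SB203580 has a molecular weight of about 377, so 100 µg/mL is about 265 µM, against a usual 1–10 µM. At that level I would expect inhibition of other targets, including RIP2, JNK isoforms and Akt activation, with a substantial risk of toxicity or precipitation over a day. Dead or impaired macrophages make little IL-12 or nitrite, which is exactly the proposed result. Vehicle controls cannot reveal this. A simultaneous loss of IL-10 would fit general suppression, although p38 also supports IL-10 production.

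There is also a second organism here. Leishmania has its own MAP kinases and enters medium that still contains the drug, so its viability or uptake could fall. If the response needs both infection and Ara-LAM, that could lower the readouts too. This is plausible at 265 µM, though I rank it below direct effects on the macrophages, since Ara-LAM is itself a stimulus.

So I would conclude only that a very high dose of SB203580 abolishes the response, which does not identify p38. The PD098059 result argues against a need for MEK–ERK, provided phospho-ERK actually fell. I would repeat with roughly 1–10 µM SB203580, measure macrophage viability and parasite uptake, test the drug on parasites alone, and confirm target inhibition through MK2 phosphorylation. If IL-12 and nitrite still fall in healthy, comparably infected cells, and an unrelated p38 inhibitor or p38α knockdown agrees, I would then attribute the response to p38.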